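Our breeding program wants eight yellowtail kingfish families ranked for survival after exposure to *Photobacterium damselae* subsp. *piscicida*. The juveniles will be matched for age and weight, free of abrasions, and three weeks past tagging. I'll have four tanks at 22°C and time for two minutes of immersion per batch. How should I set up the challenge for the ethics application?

Size differences often confound family rankings, but these fish will be matched.

The harder matter is delivery from outside into a sealed body. When little gets in, lack of exposure passes for resistance. Brief acid extraction of *Staphylococcus aureus* reveals far fewer peptides than mechanical breakage, possibly because the wall isn't fully breached. My fish's skin and mucus probably present a comparable obstacle, so every family could look hardy and the ranking be mostly chance.

Short baths leave mortality low and patchy in intact kingfish, even at 10⁷ CFU/mL, and titration is unlikely to fix that. A wound makes it respond to dose. I'll therefore propose anesthesia, one 1–2 mm tail cut and prompt immersion, stating that this ranks resistance after entry. A pilot at 10⁴–10⁷ CFU/mL should locate 60–80% mortality. Since uninjured tankmates rarely become infected, every tank will hold all families equally. Cut, sterile-bath controls, in those tanks and on separate water, will distinguish transmission from handling losses.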